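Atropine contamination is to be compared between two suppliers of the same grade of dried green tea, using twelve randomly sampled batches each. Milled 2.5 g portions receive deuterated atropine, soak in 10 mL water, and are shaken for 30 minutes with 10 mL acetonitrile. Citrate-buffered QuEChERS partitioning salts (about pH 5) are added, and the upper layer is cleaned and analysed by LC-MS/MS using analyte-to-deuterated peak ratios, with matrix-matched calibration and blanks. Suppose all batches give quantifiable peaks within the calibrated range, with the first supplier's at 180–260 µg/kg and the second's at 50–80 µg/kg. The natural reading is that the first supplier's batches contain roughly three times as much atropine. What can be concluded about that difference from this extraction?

The atropine starts inside the milled plant material, while the deuterated standard starts on its surface, so the first question is whether they get to mix. Anything left trapped would go uncorrected. But atropine salts dissolve readily in water, and milling, soaking and half an hour in aqueous acetonitrile give them good access to the solvent. To invent this gap, one tea would have to release only about a third as much of its atropine as another of the same grade, across twelve batches. I can't see a mechanism for that.

Could it turn into something else? It's an ester, so it can hydrolyse to tropine and tropic acid, but that is mainly a problem with alkali or heat. Wet tea is mildly acidic, as is the buffer, and the standard would share any breakdown in solution.

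Then the salts go in, and this step gives me more pause. With a pKa near 10, atropine is almost entirely protonated at pH 5, so a fair amount could stay in the water we discard. Still, the deuterated compound has essentially the same charge and solubility, and it went in before the split. If only a third of each reached the upper layer, their ratio would be unchanged. The same goes for losses on the cleanup sorbent. Poor recovery would cost sensitivity, but every batch gives a quantifiable peak within the calibrated range.

At the ion source, caffeine and polyphenols could suppress the signal, but the standard elutes almost together with the analyte, and the calibration is matrix-matched. The blanks cover background contamination. An ordinary column won't separate the two hyoscyamine enantiomers, so atropine here means their sum, equally for both suppliers.

What about a stray fragment of a contaminating weed landing in one 2.5 g portion? That could distort an individual batch, but chance fragments wouldn't plausibly sort 24 randomly sampled batches into two separate groups. Even the closest values, 180 and 80, differ more than twofold, and the range midpoints, 220 and 65, differ about 3.4-fold.

So I'd accept the natural reading. The first supplier's batches contain roughly three times as much atropine, and the extraction supports that comparison as it stands.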